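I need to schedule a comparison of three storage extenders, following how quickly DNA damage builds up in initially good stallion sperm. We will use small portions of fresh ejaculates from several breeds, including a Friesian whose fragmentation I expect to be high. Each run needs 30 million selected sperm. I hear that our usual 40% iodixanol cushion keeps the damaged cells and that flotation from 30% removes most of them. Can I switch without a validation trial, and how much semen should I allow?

Yes, you can switch directly. Flotation on OptiPrep works for portions of fresh stallion ejaculates across several breeds, including Friesians with high fragmentation.

Your cushion lets only about one sperm in twenty-five through, so your storage experiment would begin with nearly all the original damage. The useful dividing density is about 1.16 g/ml, that of 30% iodixanol. Good sperm are mostly lighter than this, while dead and fragmented sperm are mostly heavier, though still light enough to rest on 40%.

1. Make 40% iodixanol from two parts of 60% stock and one part of isotonic buffer. Make 20% from one part of stock and two of buffer.
2. Remove the gel from the semen, and take a count and a starting DNA fragmentation index (DFI).
3. Add an equal volume of warm extender, then mix the diluted semen 1:1 with stock to bring it to 30%.
4. Put 2 ml of 40% into a 15 ml tube. Gently add 2 ml of semen mixture and finish with 2 ml of 20%.
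5. Run the centrifuge at 1,000 × g for 20 minutes at room temperature.
6. Draw off the surface band. Collect the middle band, where 20% meets 30%, without stirring the one on the cushion.
7. Count the collected sperm and measure DFI for your time-zero value.

Ordinary semen should return just over half its sperm, with DFI down by about two-thirds and progressive motility and normal morphology up by 10–15 percentage points. Highly fragmented semen also comes down to a DFI near 5%, but returns only about a fifth of its sperm.

Each tube carries just 0.5 ml of the original semen, so work out the number of tubes from the day's count. Load at least 60 million sperm per run for the ordinary stallions and 150 million for the Friesian, plus a margin for handling.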